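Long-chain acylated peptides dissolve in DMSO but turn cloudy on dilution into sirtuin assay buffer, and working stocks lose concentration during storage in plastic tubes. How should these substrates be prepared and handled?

Keep them in DMSO until the last moment, because long acyl chains make peptides both aggregate in water and stick to plastic. Make 5 to 10 mM stocks in dry DMSO and store small aliquots at −20 or −80 °C in glass vials with PTFE-lined caps. Warm them before opening, and avoid storing aqueous working stocks.

Do serial dilutions in DMSO too, then add each directly to buffer at assay temperature with immediate mixing. Aim for 2 to 5% final DMSO, matched across reactions and checked for enzyme tolerance. Use low-binding tubes and tips, nonbinding plates and few transfers.

If it still clouds, lower the peptide concentration first. KM values for long-chain substrates are often low micromolar or below, so 1 to 20 µM may be plenty. Next try less salt or 0.01% Tween 20 or Triton X-100, although these detergents interfere with LC-MS. BSA at 0.1 mg/mL also reduces adsorption, but binds acyl chains and can shift apparent KM. For a stubborn peptide, resynthesize it with a short PEG or charged tail away from the modified lysine.

To check recovery, compare HPLC peak areas before and after a ten-minute spin at 16,000 g against the same dilution in 50% acetonitrile. Loss on spinning indicates precipitation, while loss beforehand suggests adsorption.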